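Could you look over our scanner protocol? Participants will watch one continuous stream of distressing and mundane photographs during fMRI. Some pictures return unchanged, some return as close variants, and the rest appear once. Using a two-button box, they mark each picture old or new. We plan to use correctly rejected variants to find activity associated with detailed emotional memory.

Add a third button for "similar," meaning a picture that resembles an earlier one. At present, your correct rejections pool trials where someone spotted a change with trials where the earlier picture never came to mind. That mixture can differ by emotion enough to reverse which category looks better.

Within each category, score P(similar | variant) − P(similar | unrelated first presentation). Model variants called "similar" separately from those called "new" in the imaging analysis, and remember that the behavioral score does not directly measure neural pattern separation.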